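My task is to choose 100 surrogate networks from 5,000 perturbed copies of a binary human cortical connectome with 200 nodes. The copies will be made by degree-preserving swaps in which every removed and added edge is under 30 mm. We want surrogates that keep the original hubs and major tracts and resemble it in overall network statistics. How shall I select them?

The obvious tool is max(KS), but it compares distributions, and we also care where things are. A score blind to location can let consequential changes through. In these connectomes, it penalises length-matched moves of long edges less than those of short edges, probably because short edges close more triangles, although the long moves displace hubs more. Normally, then, a good score would leave long-range accuracy unproven.

That problem needs candidates whose long edges or hubs can differ from the original's. Mine can't. Nothing of 30 mm or more is removed or added, and each node keeps its degree, so long-edge recovery and degree ranking are perfect by construction. What remains to be judged is how far the local swaps disturb the statistics. I will sort by max(KS) and take the lowest 100.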